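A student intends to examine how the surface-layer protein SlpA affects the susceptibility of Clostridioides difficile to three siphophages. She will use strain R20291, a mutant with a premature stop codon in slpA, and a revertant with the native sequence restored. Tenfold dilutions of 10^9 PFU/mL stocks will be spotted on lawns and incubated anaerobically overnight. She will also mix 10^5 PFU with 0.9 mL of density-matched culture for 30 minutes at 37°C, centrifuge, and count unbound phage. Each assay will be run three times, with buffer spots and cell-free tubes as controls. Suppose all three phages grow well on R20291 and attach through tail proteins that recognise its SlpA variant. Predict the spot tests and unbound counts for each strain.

The handling matters mainly if it removes free phage or mimics lysis. Tube walls can bind phage, but the cell-free tubes measure that loss, and a brief spin that pellets bacteria leaves free siphophages in suspension. Air exposure during mixing could stress the cells, but attachment to an existing S-layer does not require growth.

The incubation could also release progeny and inflate the unbound count. However, 30 minutes is around or below typical latent periods for these phages, so prompt separation should keep that small. Roughly 10^7 to 10^8 cells against 10^5 PFU also leaves receptors in large excess.

Finally, cells without an S-layer are more fragile and may form thinner lawns. Buffer spots will reveal damage from the diluent, while lytic material in undiluted stock might leave a faint mark that disappears on dilution without yielding plaques.

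I would expect all three phages to clear R20291 and the revertant at high concentrations, with countable plaques around the 10^-5 to 10^-6 dilutions for 10 μL spots. The mutant should show no plaques. Its unbound count should stay near the cell-free value of about 10^5 PFU per tube, whereas R20291 and the revertant should leave similarly low counts, roughly a few percent to a few tens of percent depending on the phage.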